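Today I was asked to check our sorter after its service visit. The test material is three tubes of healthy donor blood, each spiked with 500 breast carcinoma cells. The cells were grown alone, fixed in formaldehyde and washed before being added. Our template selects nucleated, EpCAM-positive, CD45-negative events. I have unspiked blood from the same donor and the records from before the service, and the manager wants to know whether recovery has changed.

A rushed figure could credit the sorter with background events, or blame it for cells lost through a tight scatter gate. I need to rule out both.

Should I also worry about the CD45 gate? In patients it can discard real tumor cells, because some carry CD45. Living tumor cells can take it up from leukocyte vesicles over a few hours. But these cells grew without leukocytes and were fixed before they met any blood, so they had no such opportunity. The existing template is right, and keeping it lets me compare with the earlier records.

My plan is as follows.

1. I will run the instrument's quality-control beads and verify the drop delay.
2. I will lyse and stain equal volumes of spiked and unspiked blood exactly as before, using EpCAM, CD45 and the nuclear stain. I will not exclude cells with a membrane-integrity dye, since fixed cells would read as dead.
3. I will check compensation with single stains, and check thresholds against stained unspiked blood and fluorescence-minus-one controls.
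4. I will confirm that the scatter and singlet gates include the carcinoma cells, then sort nucleated, EpCAM-positive, CD45-negative events from the whole of each tube.
5. I will count the collected cells under the microscope, since an event on the screen does not prove that a cell reached the tube.
6. I will calculate percent recovery as 100 × (target cells collected from spiked blood − matching cells collected from unspiked blood) / 500.
7. I will compare all three values with the range recorded before the service. If they are low, I will check handling losses and stream alignment.

My report will say that this measures recovery of fixed control cells. It answers the manager's question about the sorter, though it does not establish recovery from patients.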